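Dear Mira,

In a test tube, TEV protease tolerates methionine in place of glycine just after its cutting point. Inside a mammalian cell, with the site beside a folded domain, that swap can nearly stop cleavage, probably because access is already poor. The test-tube tables promise too much.

Simulators have a similar trouble. One model customarily scales down a term describing the charge around hydroxyl groups, by a factor tuned on small alcohols. In glucose, this weakens hydrogen bonding at every hydroxyl. In each case, a rule has quietly kept the circumstances in which it was made.

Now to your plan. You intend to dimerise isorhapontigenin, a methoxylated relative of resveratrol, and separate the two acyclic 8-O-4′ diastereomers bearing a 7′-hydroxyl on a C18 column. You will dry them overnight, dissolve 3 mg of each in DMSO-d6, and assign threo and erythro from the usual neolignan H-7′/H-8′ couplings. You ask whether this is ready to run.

Neolignans in chloroform are your test-tube digests and your small alcohols: they supplied the expectation of 7–9 Hz for threo and 3–4 Hz for erythro. Your dimers in DMSO are the newcomers. The corresponding resveratrol dimers give about 6.4 and 6.3 Hz there, probably through rotational averaging, so erythro passes for threo. ROE fails too, and neither method works for their 7′-ethers. I suspect that yours will behave alike, though the extra methoxy groups could matter.

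Before you start, add HSQC and HMBC for both isomers under identical conditions, with enough carbon resolution to see a few tenths of a ppm. In the resveratrol series, threo has both C-7′ and C-8′ about 0.5–1 ppm further downfield. Save material for acetone-d6, where the resveratrol alcohols separate to about 7.0 Hz for threo and 5.8 Hz for erythro. Your downfield isomer should have the larger coupling. Keep the labels provisional until you have tried both criteria on an independently assigned pair from your own series.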